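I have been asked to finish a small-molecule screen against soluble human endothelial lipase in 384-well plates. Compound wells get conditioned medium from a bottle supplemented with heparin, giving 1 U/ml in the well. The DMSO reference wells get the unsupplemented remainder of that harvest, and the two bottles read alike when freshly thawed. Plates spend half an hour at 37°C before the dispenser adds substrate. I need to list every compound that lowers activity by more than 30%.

Those reference wells won't do. Heparin at this dose can shorten the warm enzyme's half-life from roughly 25 minutes to 15, so after half an hour an inert compound could look 40% inhibitory and pass my cutoff. Agreement at thawing says nothing about later decay.

I'll put DMSO wells containing the supplemented enzyme on every plate, warm them equally long, and score inhibition as 1 − (compound rate / supplemented DMSO rate). The evidence for faster decay is limited, so I'll keep some unsupplemented DMSO wells to see how large the gap is here.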